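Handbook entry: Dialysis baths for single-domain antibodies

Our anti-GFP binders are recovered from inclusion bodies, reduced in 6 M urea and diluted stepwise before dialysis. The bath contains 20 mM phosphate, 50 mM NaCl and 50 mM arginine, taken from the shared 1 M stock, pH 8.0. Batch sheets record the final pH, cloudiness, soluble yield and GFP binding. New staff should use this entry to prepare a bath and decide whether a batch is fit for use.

The pH written on a recipe can be two units below what the protein experiences if arginine free base is added to weak phosphate afterwards. That rise may help suppress aggregation, so it should be tested before being corrected. Our stock is already at pH 8.0 and cannot cause it. Ordinary preparation therefore applies.

1. Combine the phosphate and salt with 50 mL of stock per litre of final buffer. The order is unimportant because the arginine has already been titrated.
2. Chill, adjust to pH 8.0 and make up to volume. Adjusting last corrects the small shifts caused by dilution and temperature.
3. Load protein at 0.5 mg/mL or less, so that folding chains meet less often.
4. Dialyse cold for about 16 hours, then for 6–12 hours in a new bath to clear residual urea.
5. Record turbidity, centrifuge, and measure soluble yield and binding. Accept batches on binding, since solubility does not prove correct folding.
6. Run a non-reducing gel to reveal chains joined by disulfides.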